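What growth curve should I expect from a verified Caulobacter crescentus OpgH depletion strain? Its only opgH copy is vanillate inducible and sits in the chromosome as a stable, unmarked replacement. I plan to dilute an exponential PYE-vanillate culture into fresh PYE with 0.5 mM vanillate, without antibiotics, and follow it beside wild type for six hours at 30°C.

Best answer: Leaving out antibiotics often raises fears of losing the complementing gene, but your stable chromosomal copy needs no selection.

The pairing of an envelope mutant with a dilute medium is more interesting. Cells with altered protection can fail when an otherwise tolerable environment is combined with genetic manipulation. For OpgH strains, construction can fail in PYE even with inducer, probably because its low osmolarity is too much during transformation and selection. People therefore build them, and add further constructs, in M2G with inducer.

Your experiment contains neither transformation nor selection. You are simply keeping a finished strain growing, with its synthase induced, and under those conditions it grows like wild type in PYE.

Expect the two curves to lie close together and the cells to have a normal shape. Go ahead with PYE and vanillate, start both cultures at the same density, and compare doubling times over the exponential part.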